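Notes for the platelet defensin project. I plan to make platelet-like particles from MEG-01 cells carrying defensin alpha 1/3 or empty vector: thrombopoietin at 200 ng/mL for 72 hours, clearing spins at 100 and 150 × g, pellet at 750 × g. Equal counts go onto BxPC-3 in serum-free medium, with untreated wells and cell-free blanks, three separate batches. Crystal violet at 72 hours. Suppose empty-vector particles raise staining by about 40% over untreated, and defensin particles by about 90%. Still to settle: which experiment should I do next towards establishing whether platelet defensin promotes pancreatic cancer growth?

Crystal violet measures attached biomass, so the particles themselves could contribute. At roughly 10 fL per particle against 2,000 fL per cancer cell, explaining the 50-point gap would require about 100 extra retained particles per cell. Equal inputs and washing make that unlikely, and particle-only blanks would reveal sticking to plastic.

MEG-01 particles might also behave differently from blood platelets. However, both groups share that origin, so it does not readily explain the roughly 1.36-fold advantage over empty vector. It limits extrapolation without undermining the comparison.

The larger uncertainty is whether defensin acts directly or its expression changes other particle cargo. The advantage amounts to only about 0.44 extra doublings over 72 hours, which a modest change in either division or survival without serum could supply.

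The result would support a defensin-associated increase in BxPC-3 biomass, and the next experiment should test dependence on the peptide. Repeat the coculture with a defensin-neutralising antibody versus isotype control on both particle types, and add purified defensin to empty-vector particles at the measured released concentration. Read cell counts, EdU incorporation and death. Blockade should bring the 90% increase towards 40%, and added peptide should do the reverse. That outcome would justify moving to donor platelets and then a tumour model.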